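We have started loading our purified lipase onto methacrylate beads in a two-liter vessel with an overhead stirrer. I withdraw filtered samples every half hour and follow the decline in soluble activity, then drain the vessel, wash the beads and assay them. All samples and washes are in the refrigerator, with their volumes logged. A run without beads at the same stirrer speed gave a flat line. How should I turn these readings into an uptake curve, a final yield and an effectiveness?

Each point on your curve is the product of two things, the amount of lipase still dissolved and the activity of each milligram. Binding lowers the first. Agitation with beads can lower the second, and an activity reading cannot tell them apart. Your flat line shows only that lipase tolerates the stirrer when no beads are present.

Build the curve and both final figures from protein instead.

1. Stir beads in enzyme-free buffer and filter the liquid as usual. This is your protein blank.
2. Examine the vessel, filters and samples for precipitate, since any protein lost that way would pass for uptake.
3. Assay protein in the feed, timed samples, drained liquid and washes. Plot the protein removed from solution against time, allowing for what sampling withdrew. This represents lipase uptake as long as the preparation is nearly pure.
4. Plot units per milligram for the same samples, using the activities you measured when they were fresh. A decline greater than replicate error means that dissolved lipase was being inactivated.
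5. Call the feed's total protein P₀ and its specific activity a₀. Add up the protein in the drained liquid, washes and withdrawn samples to get P₁. Your **yield is (P₀ − P₁)/P₀**.
6. Assay the beads under the conditions used for the liquids, and scale to the whole batch to get A_obs. Your **effectiveness is A_obs/[(P₀ − P₁) × a₀]**.
7. Present the activity curve as apparent uptake only.

With modest binding, relying on activity can inflate yield roughly twofold and cut effectiveness to about half. That estimate rests on limited experience with shaken scaffolds, so the gap between your two curves is the better guide for a stirred vessel. Unfolding at the solid surface is a suspected but unproven cause.

Should units per milligram decline, test slower stirring. Check activity per gram of beads too, because the faster setting may still deliver the better catalyst.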